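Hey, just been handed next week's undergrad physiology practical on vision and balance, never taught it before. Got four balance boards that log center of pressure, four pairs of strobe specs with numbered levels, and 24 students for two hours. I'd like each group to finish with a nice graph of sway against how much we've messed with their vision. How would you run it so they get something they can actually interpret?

I'd run four groups of six, with each student as their own control across five conditions: specs clear, three strobe settings, and eyes closed. Clear and closed anchor the graph. Don't promise a steady climb, because higher levels usually block more vision but also flicker more slowly, so they aren't necessarily harder.

- Spend 20 minutes on predictions, a demonstration and screening. Anyone with epilepsy, photosensitivity, migraine or recent concussion should record data away from the flicker. Use a spotter and stop for dizziness.
- Allow 70 minutes for two 30-second trials per condition, shuffled for each student after a practice. Have them stand shoeless, feet together on tape, arms crossed, silently watching an eye-level target.
- Keep 30 minutes for graphs and discussion. Plot mean sway velocity (path length divided by time) against condition, with one line per student plus the mean, then pool the class.

Treat the settings as categories, labeled with percentage of time dark and flicker rate if the manual gives timings. Expect more sway with strobe and eyes closed, but possibly little difference between settings. On one leg, sway tends to plateau by about half the time dark. Strobe can even exceed eyes closed, which makes a good discussion of misleading versus absent information.

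Feet together may behave differently, so try it yourself this week, including the mildest setting, and prepare a spreadsheet that plots automatically, keeping your data as a backup. If the effect is small, put foam on the boards throughout, or use tandem stance if you have none.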